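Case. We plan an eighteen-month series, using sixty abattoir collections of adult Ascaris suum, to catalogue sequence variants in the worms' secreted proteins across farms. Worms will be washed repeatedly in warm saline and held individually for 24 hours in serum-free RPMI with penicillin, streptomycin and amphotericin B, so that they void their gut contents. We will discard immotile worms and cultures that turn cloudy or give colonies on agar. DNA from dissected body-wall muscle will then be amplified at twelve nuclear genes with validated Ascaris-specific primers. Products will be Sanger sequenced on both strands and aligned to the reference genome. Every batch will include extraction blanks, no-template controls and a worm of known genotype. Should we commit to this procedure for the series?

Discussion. The measurement is genomic sequence from adult muscle, so a handling step matters only if it changes that sequence, introduces another template or biases which worms are read.

The holding medium does more than keep worms clean. Amphotericin B binds sterols and can stress animal membranes, and a day without serum could alter expression and secretion. Neither will rewrite nuclear genes across enough muscle cells to change a Sanger trace. The drugs may also suppress microbes without eliminating them, so a clear culture is not necessarily sterile. However, dissection and Ascaris-specific primers make residual microbial or pig DNA unimportant, and alignment would expose a foreign product.

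Discarding immotile or contaminated worms could bias the catalogue if survival depended on the twelve loci. Such losses are much more plausibly caused by abattoir damage, chilling and gut flora, and nothing stated links them to these alleles.

The tissue deserves a closer look. Ascaris is known to eliminate part of its genome from somatic cells during early development, so muscle lacks some germline genes. An eliminated target would, however, fail consistently instead of yielding false variants, and validated primers together with a known worm processed in each batch make an unnoticed loss unlikely. Muscle also avoids the sperm and embryos in the female reproductive tract, which would bring in other individuals' alleles.

Over eighteen months, amplicon carryover and drift in reagents are realistic risks, but the extraction blanks, no-template controls and known genotype address them directly. Reading both strands supports heterozygous calls, and direct sequencing of the product averages out most polymerase errors. An occasional allele could be missed through variation under a primer, which is an ordinary limit of the method and no reason to redesign an assay already validated.

None of these routes is likely to distort the catalogue, and confidence in the design is high. The procedure should be adopted for all sixty collections as written.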